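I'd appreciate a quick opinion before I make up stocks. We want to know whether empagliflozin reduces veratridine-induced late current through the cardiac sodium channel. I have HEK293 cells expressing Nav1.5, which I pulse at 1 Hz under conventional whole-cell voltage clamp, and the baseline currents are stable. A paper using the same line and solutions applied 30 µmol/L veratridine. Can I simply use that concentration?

Yes, use 30 µmol/L. Borrowed channel doses become excessive in intact, paced heart cells, where repeated beats can turn slight sodium entry into calcium overload. You are measuring current directly in a clamped, dialyzed cell line, so that amplification is absent, and nanomolar dosing would probably give too little signal.

Let the veratridine response stabilize, add empagliflozin, and then withdraw it while maintaining veratridine. Keep the solvent concentration constant. Compare leak-corrected late current over a fixed interval within each cell, check recovery, and track peak current alongside it to assess selectivity.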